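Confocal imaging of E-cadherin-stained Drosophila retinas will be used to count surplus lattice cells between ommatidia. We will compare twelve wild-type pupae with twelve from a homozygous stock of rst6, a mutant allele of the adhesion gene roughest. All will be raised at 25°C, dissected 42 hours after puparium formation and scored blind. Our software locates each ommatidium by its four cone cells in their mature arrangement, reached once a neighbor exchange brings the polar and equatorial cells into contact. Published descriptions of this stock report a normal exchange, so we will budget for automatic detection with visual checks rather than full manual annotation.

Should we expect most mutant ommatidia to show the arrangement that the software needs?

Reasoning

Roughest is an adhesion protein, and the cone cell exchange depends on adhesion, so we should consider whether the mutation could reach our landmark. Roughest acts mainly in lattice cells, binding Hibris on the primary pigment cells to guide sorting and the removal of surplus cells. Contacts within the cone quartet depend largely on the cone cells' own cadherins and Hibris. A disordered lattice could tug on the quartet through the primary cells, but that influence is indirect, and the normal exchange already described for this very stock argues against a large effect.

Timing could matter if the mutants develop a little slowly, because dissecting near the transition would turn a small delay into many immature quartets. At 25°C, however, the polar and equatorial cells are generally in contact by the early thirties of hours after puparium formation. Even a ten percent delay would leave our 42-hour pupae at the equivalent of about 38 hours, comfortably beyond that point.

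A generally normal exchange still allows occasional odd quartets, and these might sit where the lattice is most crowded, so missing them could bias our count. Suppose the software skipped one ommatidium in ten, and those had five surplus cells where the others had three. We would measure 3.0 instead of 3.2, against a wild-type value near zero, and reach the same conclusion. A missed centre could also cause cells to be assigned to its neighbors, but it would leave a conspicuous gap in a repeating array, which our visual checks should catch. The same applies to quartets obscured by folds or weak staining. With twelve pupae per genotype scored blind, scattered errors of this kind have little leverage.

Yes, we can be quite confident that most mutant ommatidia will show the mature four-cell arrangement, with the disorder concentrated in the surrounding lattice. Automatic detection with visual checks is a sensible budget, and we should go ahead as planned.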